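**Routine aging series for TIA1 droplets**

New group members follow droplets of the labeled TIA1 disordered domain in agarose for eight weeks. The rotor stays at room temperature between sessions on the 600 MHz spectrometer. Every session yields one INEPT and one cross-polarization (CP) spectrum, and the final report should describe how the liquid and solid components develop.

Fit the two signals independently, and leave INEPT free to increase.

1. Begin on packing day, because hours can be enough for solid to develop.
2. Log INEPT widths alongside areas. Peaks can narrow and grow over weeks even as solid builds up, probably through faster tumbling of the leftover liquid protein, so area alone cannot measure the liquid fraction.
3. Carry on past the CP plateau, because the INEPT rise can outlast it.
4. Confirm the trend in another rotor, because other groups' results are mixed and this construct may differ.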